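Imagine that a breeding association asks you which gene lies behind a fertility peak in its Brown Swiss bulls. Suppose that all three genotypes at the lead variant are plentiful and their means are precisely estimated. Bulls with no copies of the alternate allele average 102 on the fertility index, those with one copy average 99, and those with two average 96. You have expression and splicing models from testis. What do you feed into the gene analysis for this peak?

Look at where the heterozygotes sit. The first copy costs three points, and the second costs another three. That is additive action, so you feed in the usual additive statistics.

When would I give you a different answer? Picture carriers that are as fertile as noncarriers, with the whole drop confined to bulls with two copies. A straight line through those three groups fits badly and wastes signal, especially when the allele is uncommon. Brown Swiss bull fertility does have such loci. For them, recessive coding reveals peaks that the additive scan misses, and passing those statistics downstream yields candidate genes, even with prediction models built on dosage.

Our three means, however, already lie on a straight line. Recessive coding would pool the heterozygotes with a group from which they really differ, and you would throw information away.

So code the genotypes as zero, one and two, and adjust for relatedness. Give those results to S-PrediXcan, run colocalization around the peak, and take the genes supported by both forward as your candidates.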